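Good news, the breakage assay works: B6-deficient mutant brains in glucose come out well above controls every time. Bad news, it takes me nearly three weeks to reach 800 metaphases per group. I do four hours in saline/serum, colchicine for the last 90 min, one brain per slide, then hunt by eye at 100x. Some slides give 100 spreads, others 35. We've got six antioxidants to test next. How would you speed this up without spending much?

I'd tackle the hunting first. Scan at 20x or 25x, log the coordinates of good spreads, then oil up and score them at 100x. Put three or four well-separated brains on each slide, too. Your yields are reasonable, and longer colchicine would mostly overcondense the chromosomes.

Check the poor slides for anaphases, though, as pyridoxal kinase mutants in glucose partly resist colchicine. If that fits, give every group 1.7 mM tyrosine throughout to help spindles disassemble. It may raise your yield, but confirm that breakage is unchanged.

Then screen with fewer cells. With a large effect, about 50 metaphases from each of five or six brains should reveal strong rescue, but check by subsampling your existing counts. Code the slides, treat brains as replicates, and save 800 metaphases for the best one or two antioxidants.

Run the compounds together, sharing glucose-plus-vehicle and no-glucose controls each day. Watch the mitotic index, since a compound that stops damaged cells dividing can look protective. If your facility has a motorised microscope, overnight tile scans could save more time.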